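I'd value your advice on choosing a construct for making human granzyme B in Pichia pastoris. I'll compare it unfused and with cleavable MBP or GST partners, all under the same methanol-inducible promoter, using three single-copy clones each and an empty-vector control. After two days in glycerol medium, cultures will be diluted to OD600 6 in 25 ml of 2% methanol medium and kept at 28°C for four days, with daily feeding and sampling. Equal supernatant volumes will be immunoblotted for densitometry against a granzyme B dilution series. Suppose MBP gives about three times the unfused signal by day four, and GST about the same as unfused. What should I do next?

Equal supernatant volumes measure yield per volume, so better growth could contribute to MBP's advantage. To explain it entirely, however, those cultures would need roughly three times the biomass. That is unlikely for single-copy clones started at the same density and given the same methanol. Daily OD600 readings would reveal such a difference, and yield per volume is the useful measure for choosing a production strain anyway.

The other consideration is whether the extra signal represents usable enzyme. Granzyme B needs a free, correctly processed N-terminal isoleucine, and an immunoblot also detects inactive precursor. This matters for downstream processing, but MBP would have to yield only about a third as much active enzyme per unit of signal to lose its lead, and nothing here suggests that. Band size will show whether the partner has already been removed during secretion.

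The sensible next step is to take the MBP construct forward, since GST offers no gain. Harvest a larger culture around day four, cleave any remaining fusion, and purify the granzyme B by cation exchange or its affinity tag, if present. Then compare activity on Ac-IETD-pNA with the unfused preparation, per milligram and per litre, before scaling further.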